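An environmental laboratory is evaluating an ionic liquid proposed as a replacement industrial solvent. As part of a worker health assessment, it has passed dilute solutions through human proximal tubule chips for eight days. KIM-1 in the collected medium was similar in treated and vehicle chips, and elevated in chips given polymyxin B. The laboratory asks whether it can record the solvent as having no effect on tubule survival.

Start with what sets the reading. Approximately,

effluent KIM-1 = shedding cells × release per cell per minute / flow rate.

Release per cell depends on expression and regulated cleavage, and death need not increase either. The reading can thus remain level at ten times a concentration that kills cells. Polymyxin B shows that one stimulus raises release, leaving the solvent's effect on survival unknown. Few compounds are known to produce this mismatch, so test for it here.

Since the equation cannot yield survival, measure that separately. Stain chips from all doses and controls with calcein AM, ethidium homodimer-1 and Hoechst 33342. From at least three random regions per tubule, obtain percent viability as 100 × (nuclei − dead cells) / nuclei, with chips as replicates.

Survival is informative only if the cells were exposed. Compound entering a chip can exit, bind the device, remain in cells or be metabolized. Hence, assay parent and metabolites in feed, outflow and lysate by LC–MS/MS, and estimate binding with a cell-free chip.

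Record no detectable effect on survival only when viability matches vehicle and delivery is verified, preferably in multiple donors.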